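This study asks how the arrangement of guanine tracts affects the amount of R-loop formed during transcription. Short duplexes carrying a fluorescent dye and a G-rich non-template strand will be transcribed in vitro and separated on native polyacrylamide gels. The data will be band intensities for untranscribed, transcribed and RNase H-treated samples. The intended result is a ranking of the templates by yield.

**Primary outcome.** Templates will be ranked using undigested samples, with R-loop % = 100 × (faster shifted band + slower shifted band) / total lane DNA signal.

**Rationale.** A stable G-quadruplex in the displaced strand can make an R-loop partly resistant to mild RNase H digestion. Because resistance rises as quadruplex loops shorten, a ranking based on digestible signal would confound formation with resistance.

**Band acceptance.** Both bands should be absent when ITP plus GMP replaces GTP, whereas only the slower should be absent with 7-deaza-GTP plus GMP. Both should run well above a quadruplex-only marker, made by slowly cooling untranscribed DNA in 100 mM KCl and 40% PEG-200. Surviving digestion will not disqualify a band. If these indirect controls disagree, we will test the band for labelled RNA.

**Secondary outcome.** Resistance will be the faster band's lane fraction after digestion divided by its fraction before. Because findings differ between laboratories, we will follow digestion over time at 25 °C and 37 °C alongside the marker. No general correction factor will be applied.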